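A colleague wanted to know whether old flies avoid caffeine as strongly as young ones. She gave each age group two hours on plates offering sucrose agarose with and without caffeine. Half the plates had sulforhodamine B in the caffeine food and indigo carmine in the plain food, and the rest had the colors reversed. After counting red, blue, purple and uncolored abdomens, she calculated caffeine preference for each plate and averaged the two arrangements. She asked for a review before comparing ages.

Her averaging is appropriate. Reversing colors causes trouble when a test compound makes one dye hard to see. Papaverine does this to indigo carmine over time, concealing meals and exaggerating avoidance, so papaverine food must always carry the red dye. Her compound is caffeine, for which this problem has not been reported. With both dyes visible, the swap does its usual job of canceling dye preference. She should keep both arrangements, use (caffeine only − plain only)/all feeders for each plate, report the fraction that fed, and go ahead with the age comparison.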